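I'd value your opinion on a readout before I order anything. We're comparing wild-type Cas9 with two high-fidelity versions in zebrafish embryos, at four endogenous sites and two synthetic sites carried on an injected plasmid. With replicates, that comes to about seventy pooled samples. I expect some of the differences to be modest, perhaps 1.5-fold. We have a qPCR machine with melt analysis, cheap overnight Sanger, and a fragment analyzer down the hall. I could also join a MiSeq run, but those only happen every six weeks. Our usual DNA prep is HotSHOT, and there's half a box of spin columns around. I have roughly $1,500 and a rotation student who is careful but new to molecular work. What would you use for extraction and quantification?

I would keep HotSHOT for the endogenous sites, isolate nuclei for the plasmid sites, and use amplicon sequencing on the MiSeq. Cytoplasmic plasmid probably escapes editing and can mask indels in whole-embryo lysate. A 1.5-fold difference, such as 10% versus 15%, is uncomfortably close to the noise of Sanger deconvolution, and melt analysis is not quantitative enough. The six weeks can go toward injections and library preparation.

1. Pool about 20 embryos per sample at 24 hours, with at least three independent injection days. Compare all three enzymes within each clutch at matched doses, because injection variation will exceed sequencing error. Include uninjected and plasmid-only controls.
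2. For endogenous sites, lyse each pool in 200 µL of 50 mM NaOH at 95°C for 20 minutes, vortex, and neutralize with 20 µL of 1 M Tris at pH 8. Use 1 to 2 µL per 25 µL PCR, and save the columns for samples that amplify poorly.
3. For plasmid sites, homogenize dechorionated embryos in cold isotonic buffer, pellet, and spin the resuspended nuclei twice through 1 M sucrose (5,000 × g, eight minutes, 4°C). Lyse with proteinase K and heat-inactivate.
4. Design 200 to 280 bp amplicons with central cut sites and adapter tails. Use a proofreading polymerase for about 25 cycles, fewer for plasmid targets, then eight indexing cycles. Have the student set up away from plasmid preps, with water controls on every plate.
5. Bead-clean, pool evenly and check the library on the fragment analyzer. Aim for at least 10,000 paired reads per amplicon, and ask the operator about read length, index clashes and PhiX.
6. Analyze with CRISPResso2, treating injection day as the replicate and plasmid sites separately, since cut plasmid can be lost.

Allow roughly $600 to $900 for primers, polymerase and beads, and confirm your share of the run before ordering. Borrowing index primers helps considerably.

First, pilot a few samples by Sanger with TIDE to find a dose where wild-type Cas9 gives 30 to 60% editing, since saturation hides differences. For plasmid sites, start at twice the genomic dose, injected separately from 10 pg of plasmid. The gain from isolating nuclei is uncertain, so compare with whole lysate here. Avoid extra 5′ Gs on the guides, which penalize many high-fidelity variants.

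If you cannot wait, fluorescent PCR with capillary sizing is the best substitute, provided the instrument resolves single bases. Sanger alone is adequate if the differences prove large.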